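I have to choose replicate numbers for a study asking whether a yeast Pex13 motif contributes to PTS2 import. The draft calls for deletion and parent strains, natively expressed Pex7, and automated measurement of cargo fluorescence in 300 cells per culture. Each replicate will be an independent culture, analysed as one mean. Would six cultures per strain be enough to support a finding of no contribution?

Treating cells as independent replicates is the familiar mistake, but one mean per culture avoids it. I'm less happy about measuring a single, well-supplied state. If both groups reach the assay's upper limit, repetition just makes their agreement more precise. Lipid raft proteins behave that way in cold detergent, where weak and strong association both hold until the temperature is raised.

Here the cushion is Pex7, which yeast makes in roughly tenfold excess or more. Even sixty cultures could miss a real recycling fault and lend confidence to a false negative.

So I'll budget for four groups: both strains, at native and reduced Pex7. First I'll pilot riboswitch repression with 250 µM tetracycline, seeking a matched tenfold drop on blots with wild-type import preserved. The scatter in that condition will set my replicate number. I'll also reserve native-expression cultures for fractionation, to see whether Pex7 piles up with the mutant's organelles.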